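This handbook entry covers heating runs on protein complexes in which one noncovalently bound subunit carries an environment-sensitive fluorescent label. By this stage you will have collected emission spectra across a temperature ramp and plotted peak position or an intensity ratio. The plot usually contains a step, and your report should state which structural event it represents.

1. Measure the labelled subunit free and bound before heating. Shift direction alone cannot establish burial, because the free form may be bluer, as AEDANS-labelled myosin essential light chain can be.
2. Compare that difference with your step. Agreement makes release plausible, while identical spectra exclude it as the sole cause.
3. Heat the subunit by itself, since its own melting could mimic release.
4. Cool and centrifuge heated aliquots, then run gels. Subunit remaining soluble without its partner supports probable dissociation, though it cannot show whether unfolding came first.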